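**Study guide: Stages and outcomes**

Counting malaria cysts in mosquito guts is meant to predict how many insects will become infectious. The parasites must still reach the salivary glands, however, and at high temperatures many established infections never get there. Any tally taken partway through a process includes cases that won't finish.

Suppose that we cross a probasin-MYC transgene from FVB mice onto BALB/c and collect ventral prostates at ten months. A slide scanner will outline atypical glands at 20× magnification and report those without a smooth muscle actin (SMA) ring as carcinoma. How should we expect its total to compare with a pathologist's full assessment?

The scanner also records a stage along the way and credits it as arrival.

| Role | Mosquito | Prostate |
|---|---|---|
| Early sign | Gut cyst | Lost muscle ring |
| Still required | Reaching the glands | Basal cell loss and infiltration |
| Overstated outcome | Infectiousness | Carcinoma |

Expect the scanner's total to be higher, though this remains a suspicion in a new strain. Unlike the mosquito case, there is no conversion figure to borrow.

In FVB mice, cribriform (sieve-like) lesions often lose almost the whole ring while remaining pre-invasive and keeping basal cells. Measure your own overcall by scoring a pilot with and without adjacent keratin 5 or p63 sections. Accept carcinoma as unequivocal only when glands infiltrate stroma or fat and have no basal staining. Record apparent microinvasion from cribriform borders separately, allowing for nuclei less atypical than in the preceding intraepithelial neoplasia.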